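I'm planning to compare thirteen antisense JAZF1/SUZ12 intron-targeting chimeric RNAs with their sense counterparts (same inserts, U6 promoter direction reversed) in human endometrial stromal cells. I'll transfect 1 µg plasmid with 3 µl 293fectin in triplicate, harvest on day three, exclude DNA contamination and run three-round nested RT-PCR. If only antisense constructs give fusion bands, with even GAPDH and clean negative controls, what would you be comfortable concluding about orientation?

Your bands report amplifiable JAZF1–SUZ12 cDNA, so first consider what else could supply it. With primers in the exons, intron-derived inserts should not provide a template. Three nested rounds could pick up carryover or the trace fusion RNA reported to occur in normal endometrial stroma, but either should also appear in sense wells and the relevant controls. Sequencing the bands will confirm the spliced junction.

Unequal expression is also possible, since GAPDH says nothing about U6 output and reversing an insert changes the T runs that terminate polymerase III. However, that would have to disable the sense partner of every active construct, despite the shared promoter and a very sensitive readout. This is plausible for an occasional pair but unlikely across many different inserts. Scanning for T runs and measuring the RNAs in a few pairs would cover it.

If the pattern repeats across several pairs, I would be comfortable concluding that induction of detectable JAZF1–SUZ12 fusion transcript is orientation-dependent in these cells, with antisense constructs effective and their sense counterparts inactive at this detection limit. The endpoint assay does not tell you how large the difference is, and claiming genomic rearrangement would require a DNA breakpoint.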